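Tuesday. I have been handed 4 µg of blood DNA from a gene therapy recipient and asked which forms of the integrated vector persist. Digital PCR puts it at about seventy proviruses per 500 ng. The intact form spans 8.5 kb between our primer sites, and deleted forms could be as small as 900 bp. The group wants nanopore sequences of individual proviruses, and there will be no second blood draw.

Most people would start by separating long from short, and I am tempted too. Gains of 1.9 and 1.6 per cycle, compounded forty times, predict a thousandfold excess of short products. But I made those gains up, and the calculation is far too gloomy for PCR broken into purified rounds. Fresh reagents and removal of primer artifacts probably keep long molecules going, although that explanation is unproven. Cutting gels would certainly cost me molecules.

So I will set up six 500 ng reactions, pre-amplify for six cycles, and attach UMIs in two, cleaning after each stage. Then comes the part that matters most: four rounds of ten cycles with LongAmp Taq and universal primers, extending for ten minutes at 65°C. Between rounds I will clean with 1.0× beads, elute in 30 µl, and move 10 µl into fresh mix.

I expect enough for ligation, with bands reaching 8.5 kb. The leftover DNA can supply a small limiting-dilution set to check my deduplicated lengths. I will fractionate only if long forms are really missing.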